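Why would the most informative pairs of neurons often be unconnected? According to my reading, people seek excitatory synapses by scoring how well one cell's firing predicts another's next state. But predicting silence earns points too, so opposed pairs crowd the top ranks. Signing each score by its correlation lets them be removed. My takeaway is that a ranking can be captured by cases that score for an unwanted reason.

Now for my own job.

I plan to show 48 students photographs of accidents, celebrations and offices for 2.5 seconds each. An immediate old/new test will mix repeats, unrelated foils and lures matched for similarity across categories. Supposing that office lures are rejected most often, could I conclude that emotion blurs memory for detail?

My tally also pays for two different events, so it will flatter whichever category has more of the irrelevant one. Spotting an alteration corresponds to the real synapse, and drawing a blank corresponds to the opposed pair. Offices could win because their originals seldom come to mind, and I would wrongly blame emotion.

So I couldn't conclude that. The spike analyst can recover the sign from existing recordings, but my "new" responses won't record whether retrieval failed or a change was noticed. I must collect the distinction by adding a "similar" key, explained identically to everyone. My primary outcome will be P(similar | lure) − P(similar | foil), using each category's own foils. I'll report the new-based index separately, since the two can put emotional and neutral scenes in opposite orders.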